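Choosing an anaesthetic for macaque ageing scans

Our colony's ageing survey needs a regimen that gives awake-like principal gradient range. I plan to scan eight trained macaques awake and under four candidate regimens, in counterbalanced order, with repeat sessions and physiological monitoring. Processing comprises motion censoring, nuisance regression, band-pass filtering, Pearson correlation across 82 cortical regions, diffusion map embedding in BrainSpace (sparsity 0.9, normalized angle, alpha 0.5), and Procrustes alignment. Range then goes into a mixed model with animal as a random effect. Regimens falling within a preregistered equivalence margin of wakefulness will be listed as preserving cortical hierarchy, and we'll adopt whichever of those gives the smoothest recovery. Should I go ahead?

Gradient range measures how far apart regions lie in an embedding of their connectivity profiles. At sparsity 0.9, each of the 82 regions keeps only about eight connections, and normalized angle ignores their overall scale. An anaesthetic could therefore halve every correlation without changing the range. This matters in an equivalence design, where any insensitivity counts in a drug's favour. Has anything in the plan shown that this pipeline can separate an altered gradient from an awake one? Counterbalancing, censoring and repeat sessions reduce bias and noise, but cannot recover differences removed before the embedding. Weaker connections are discarded, and normalized angle gives even unrelated profiles an affinity of 0.5, so some loss of contrast is plausible.

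Whether it is enough to matter cannot be worked out from the formulas. It has been found experimentally in macaques, at about this parcellation, that these settings can miss anaesthetic contraction that appears with cosine similarity or with half or more of the connections retained. Changing alpha does little. The evidence is limited and the mechanism untested, but a regimen could be wrongly listed as preserving hierarchy and then used throughout the survey.

Go ahead only with two changes to the preregistration. Make cosine at sparsity 0.9 the primary analysis, increasing density for all scans if any affinity graph is disconnected. Add normalized angle at sparsity 0.5 and 0.1 alongside the original setting, comparing with wakefulness only within identical settings. Report every variant, and shortlist a regimen only if its equivalence holds across them.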